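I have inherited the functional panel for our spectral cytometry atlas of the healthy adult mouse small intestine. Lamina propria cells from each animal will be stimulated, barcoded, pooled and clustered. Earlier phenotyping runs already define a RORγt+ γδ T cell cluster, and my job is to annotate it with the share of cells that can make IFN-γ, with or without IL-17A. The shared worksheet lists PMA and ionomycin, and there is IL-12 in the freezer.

Cytokine signals arise from protein that cells make and retain during stimulation. Extra detectors cannot recover a response that was never induced, and with PMA and ionomycin alone this cluster will look almost devoid of IFN-γ.

The IL-12 is tempting, but I need IL-23. Both elicit similar frequencies of IFN-γ single producers, while IL-12 is worse at eliciting IL-17A/IFN-γ double producers. My annotation would have too low a total and a skewed composition. The reason may be that these cells gain Tbet while keeping their type 3 identity, including the IL-23 receptor.

Here is what I will do, using final concentrations in complete medium at 37°C.

1. I will split each preparation four ways: IL-23 priming, IL-12 priming, unprimed stimulation and monensin alone.
2. The first well gets mouse IL-23 at 40 ng/mL and the second gets IL-12 at 20 ng/mL. All four incubate for 3 hours without a transport inhibitor.
3. Every well then gets monensin (GolgiStop, 1 µL/mL). The first three also get PMA at 50 ng/mL and ionomycin at 750 ng/mL. Incubation continues for 3.5 hours.
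4. I will wash in cold PBS, stain for viability, barcode and surface-stain, then fix and permeabilize for RORγt, Tbet, IFN-γ and IL-17A.
5. I will add the IFN-γ+IL-17A+ and IFN-γ+IL-17A− counts, divide by live RORγt+ γδ T cells, multiply by 100 and subtract the monensin-only percentage.
6. The annotation will show both subsets and name the stimulus.

I expect clear double producers after IL-23. IL-17A alone would not prove that priming worked, so if IFN-γ is missing I will check IL-23 activity and Tbet expression. Tbet-deficient cells would make a good negative control.

Evidence for the advantage over IL-12 is slim, which is why I want that paired well. These doses are workable rather than optimized, and I will not assume they suit the other clusters.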